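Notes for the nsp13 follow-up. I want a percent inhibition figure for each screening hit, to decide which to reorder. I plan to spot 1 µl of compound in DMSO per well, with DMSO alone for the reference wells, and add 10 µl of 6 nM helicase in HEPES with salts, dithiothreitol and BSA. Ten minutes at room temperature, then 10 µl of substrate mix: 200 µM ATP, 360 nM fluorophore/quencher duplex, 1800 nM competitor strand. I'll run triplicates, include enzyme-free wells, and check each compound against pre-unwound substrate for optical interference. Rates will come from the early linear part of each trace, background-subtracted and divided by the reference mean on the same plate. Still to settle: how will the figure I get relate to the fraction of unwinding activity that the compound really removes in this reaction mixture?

The helicase first spends ten minutes in 11 µl containing about 9% DMSO, with compound at nearly twice its final concentration. It is buffered, dithiothreitol keeps its cysteines reduced, and BSA limits its loss to the plastic. Substrate addition then brings it to roughly 2.9 nM in 4.8% DMSO, with 95 µM ATP, 170 nM duplex and 860 nM competitor. It begins unwinding, and the fivefold excess of competitor prevents the separated strands from reannealing. Early in the trace, little duplex or ATP has been consumed, so the slope reports its activity.

The solvent could slow the enzyme, particularly during the wait. However, the reference enzyme experiences the same DMSO for the same time, so a common loss of activity cancels in the ratio. Even a 30% loss would leave a compound that halves the remaining activity reading 50%. DMSO would have to reduce the reference rate almost to background to spoil the measurement, which is unlikely with this brief exposure and would be obvious against the enzyme-free wells. Any solvent effect on compound binding is part of the inhibition in this mixture.

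The enzyme also experiences a twofold dilution of compound just as its substrates arrive. A slowly dissociating inhibitor could briefly retain its higher preincubation occupancy, but typical micromolar screening hits re-equilibrate within seconds, and slower adjustment would tend to show as curvature. Once the enzyme releases a fluorescent strand, a compound could mask that signal, but the pre-unwound substrate check covers this.

For compounds that pass that check, percent inhibition, calculated as 100 × (1 − compound rate/reference mean) using background-subtracted rates, should closely match the percentage of unwinding activity really removed. A reading of 60% means that about 60% is lost at that compound concentration in this mixture, which is a sound basis for reordering.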